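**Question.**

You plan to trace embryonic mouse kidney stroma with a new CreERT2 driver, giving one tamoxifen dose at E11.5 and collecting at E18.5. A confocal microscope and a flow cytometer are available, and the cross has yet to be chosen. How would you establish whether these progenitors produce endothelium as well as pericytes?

**Model answer.** A negative answer would depend on a short pulse marking every progenitor subtype. Incomplete marking can omit whole groups, which then get misassigned. In developing cortex, small tracer injections miss the earliest-born neurons, so classifying unlabelled cells by default can reverse the apparent birth order. Here, unrecombined progenitors could produce unmarked endothelium beside brilliant pericytes, and a real fate would be rejected.

Reporters should therefore be chosen for recombination efficiency, which can differ more than tenfold even at Rosa26. With Wnt2-CreERT2 in lung, dim R26R-EYFP far outlabels bright mTmG. That ranking needs testing in kidney. I would cross driver heterozygotes to EYFP/mTmG mice, compare labelled fractions within several litters, and search thick sections from the more efficient reporter using endothelial markers, with tamoxifen-free controls. I would report empty compartments as "not detected".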